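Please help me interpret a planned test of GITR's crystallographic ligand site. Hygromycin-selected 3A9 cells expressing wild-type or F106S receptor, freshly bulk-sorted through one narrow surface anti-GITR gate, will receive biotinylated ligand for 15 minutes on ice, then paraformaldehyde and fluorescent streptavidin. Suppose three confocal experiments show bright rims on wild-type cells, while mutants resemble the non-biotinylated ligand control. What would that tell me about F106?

The fluorescent rim reports biotin retained at the cell surface. The non-biotinylated ligand control accounts for autofluorescence and streptavidin sticking, while the dark mutant cells show that biotinylated ligand does not appreciably bind other components of 3A9 cells. The wild-type signal can therefore be attributed to the introduced receptor.

The main alternative for a dark mutant is that the receptor never reaches the surface. Hygromycin resistance alone would not exclude this, but fresh sorting through one narrow surface-staining gate does. Any remaining expression difference should be far too small to turn bright rims into background. Bulk sorting avoids clonal peculiarities, and incubation on ice limits internalisation. Residual sorting antibody is also an unlikely blocker, since wild-type cells received the same treatment and still bind ligand.

A second possibility is that F106S alters folding. Export to the surface and antibody recognition argue against gross misfolding, although a local rearrangement remains possible when a large aromatic residue is replaced by serine. Binding data alone cannot distinguish this from loss of a direct contact. With the crystal structure independently placing F106 at the interface, however, loss of that contact is the simpler explanation.

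Finally, a weakened interaction may dissociate during washing before fixation. Background staining thus indicates binding below the detection limit at this ligand concentration, without showing that affinity is zero.

The result would show that F106 is important for ligand binding by cell-surface GITR: replacing it with serine eliminates detectable binding under these conditions despite matched surface expression. That is good functional support for the crystallographic site. A ligand titration would be needed to quantify the affinity loss, and a separate assay to establish the effect on signalling.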